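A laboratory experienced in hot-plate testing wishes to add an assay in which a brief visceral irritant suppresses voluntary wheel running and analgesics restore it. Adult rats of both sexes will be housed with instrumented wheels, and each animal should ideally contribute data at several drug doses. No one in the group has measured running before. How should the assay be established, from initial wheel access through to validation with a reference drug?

Establish stable running first, calibrate the irritant second, and only then test drugs. House rats singly with wheels, verify the counters by hand, and allow two to three weeks of access. Test early in the dark phase, when running peaks, and habituate to saline injections. Require three days within about 20% of each rat's mean, with a preset minimum count. Females usually run more and vary with the estrous cycle, so express results against individual baselines.

With ethical approval, pilot saline and 0.56%, 1.0% and 1.8% lactic acid at 1 mL/kg intraperitoneally, in ascending order, in six to eight rats per sex. Females may need weaker acid, and a strong concentration suited to males could suppress them for weeks. This may not hold for your strain or for running, so check each sex's response and recovery before stepping up. Record five-minute bins for an hour, since suppression is usually brief. Choose the window and lowest concentration giving roughly 50 to 70% suppression in each sex, and use the variance to size the study. If the concentrations differ, analyze the sexes separately.

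Validate with ketoprofen, at vehicle, 0.1, 0.32 and 1 mg/kg subcutaneously 30 minutes before acid, blinded and in Latin-square order. Space tests a week apart, cap exposures, require recovery to each rat's original baseline, and repeat acid alone at the end to detect drift. Include drug-only sessions because, unlike on the hot plate, sedation looks like failure and stimulation can mimic analgesia.

Success means dose-related restoration, replicated in a second cohort. Low-dose morphine is a useful second reference. If running is too scattered, offer the wheel for just one scheduled hour daily.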